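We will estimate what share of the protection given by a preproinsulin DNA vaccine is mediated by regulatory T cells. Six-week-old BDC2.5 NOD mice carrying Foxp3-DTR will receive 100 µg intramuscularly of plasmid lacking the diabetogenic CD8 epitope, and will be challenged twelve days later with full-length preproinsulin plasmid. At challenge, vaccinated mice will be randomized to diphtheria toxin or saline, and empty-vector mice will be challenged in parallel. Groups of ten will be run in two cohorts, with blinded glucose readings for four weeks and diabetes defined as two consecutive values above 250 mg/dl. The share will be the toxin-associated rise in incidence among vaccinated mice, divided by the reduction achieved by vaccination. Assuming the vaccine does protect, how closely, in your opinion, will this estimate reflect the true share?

I start with what a depletion experiment assumes: removing regulatory T cells should take away the vaccine's contribution while leaving the underlying disease risk about the same. That can be a workable approximation over a short period in mice with a diverse repertoire and few islet-reactive cells.

BDC2.5 NOD mice lack that property. Most of their CD4 T cells recognize an islet antigen, and insulitis is established well before the challenge at nearly eight weeks. They usually remain normoglycemic because regulatory T cells continuously restrain the infiltrate. Efficient ablation releases it, and I would expect diabetes in most or all mice within about a week, with no vaccine or challenge required. The toxin therefore triggers a separate route to the same endpoint, well inside the four-week window.

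How much would that distort the calculation? Suppose, for illustration, that incidence is 80% with empty vector and 20% after vaccination. If toxin takes vaccinated mice to 100%, the calculated share is 80 divided by 60, or 133%. I would get that result whether regulatory T cells mediated all of the vaccine's protection or none of it.

Could an empty-vector group given toxin rescue the estimate? It would expose the problem, but with both depleted groups near 100%, there would be no room to detect remaining protection. Its apparent disappearance would still be uninterpretable.

I expect the estimate to land around or above 100% and say almost nothing about the true share. I would first give toxin to a few unvaccinated, unchallenged mice to confirm this. Then I would move to a polyclonal, challenge-dependent model in which brief depletion alone does not cause diabetes, crossing vaccine or empty vector with toxin or saline. Transferring regulatory T cells from vaccinated versus control donors would provide complementary evidence that they can carry the protection.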